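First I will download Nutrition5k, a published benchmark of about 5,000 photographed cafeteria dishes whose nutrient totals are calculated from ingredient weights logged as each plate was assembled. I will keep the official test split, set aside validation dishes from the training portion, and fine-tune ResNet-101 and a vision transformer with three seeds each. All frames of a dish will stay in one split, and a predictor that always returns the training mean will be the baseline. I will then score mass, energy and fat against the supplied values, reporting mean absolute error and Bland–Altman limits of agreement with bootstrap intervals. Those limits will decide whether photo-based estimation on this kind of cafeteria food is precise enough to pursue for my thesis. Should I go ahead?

Leakage would make the limits look too narrow, but all frames of a dish stay together, and the official split keeps successive stages of a plate on one side. Related plates might still straddle training and validation, which could affect model selection slightly while leaving the test honest. Sampling noise is also modest. With about 500 test dishes and roughly normal errors, each limit has a standard error near 8% of the standard deviation of the differences, and three seeds will show training variability.

The supplied values need more thought. The photograph records what was on the plate, whereas the label records what was logged. Ordinary scale error of a gram or so is negligible, but a missed tare, misplaced digit or wrong ingredient can produce a label far from the pictured food. Since energy and fat are calculated from those entries, one bad weight can corrupt all three outcomes while the totals still add up perfectly.

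Could a rare mistake change our decision? Suppose, for illustration, that the model's errors have a standard deviation of 60 grams, giving limits near ±120 grams. One label wrong by 2,000 grams among 500 dishes adds about 8,000 to a variance of 3,600, widening the limits to roughly ±210 grams. Mean absolute error rises by only about four grams, so it would barely warn us. Both architectures, every seed and the baseline face the same label, and bootstrapping merely resamples it. We could abandon a workable thesis because of a logging error.

We should go ahead, but audit the labels before training. We cannot be sure that gross errors fall in the test split, though the risk is credible and very few would be enough. We should flag implausible ingredient weights and totals across all splits using fixed rules, check those dishes against their photographs, and exclude only clear mismatches. We can then report both the untouched and audited test results, letting the audited limits decide the thesis question.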